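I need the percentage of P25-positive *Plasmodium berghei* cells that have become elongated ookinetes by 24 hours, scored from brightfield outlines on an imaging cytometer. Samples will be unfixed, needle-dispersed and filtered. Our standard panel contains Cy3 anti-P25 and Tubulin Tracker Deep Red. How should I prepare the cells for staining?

Clumping is the usual worry in ookinete counts, but your needle step addresses that. More interesting is that your panel includes a probe that must get inside intact cells. Such probes undercount whichever cells admit them least, and this one can label 4-hour zygotes yet miss mature ookinetes.

To bias your percentage, though, dye entry would have to decide which cells get counted. P25 is on the surface, and outlines need no stain, so an ookinete with a blank tubulin channel counts just the same.

Labs differ on this exclusion, and anyone scoring microtubules should check it with and without 250 µg/mL lysophosphatidylcholine for 2 minutes and a wash, which reveals them in only some cells. For your count, stain directly for 45 minutes at room temperature, gate on P25, and classify by circularity and aspect ratio.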